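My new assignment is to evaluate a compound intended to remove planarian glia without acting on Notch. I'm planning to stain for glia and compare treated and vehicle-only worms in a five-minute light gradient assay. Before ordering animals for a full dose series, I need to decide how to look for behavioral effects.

Rested worms might tell me little. After glial depletion by Notch RNAi, most of the phototaxis defect appears only following shaking under light. My compound may behave similarly.

I'll test a small batch before and after 20 minutes at 60 rpm, with an LED 25 centimeters away, avoiding warming and matching transfer times. I'll compare the groups' changes, failures included.

If vehicle controls stumble, I'll ease the challenge. If neither group worsens, I'll recheck depletion and hold the order. If treated worms decline more than controls, I'll run the dose series with both measurements.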